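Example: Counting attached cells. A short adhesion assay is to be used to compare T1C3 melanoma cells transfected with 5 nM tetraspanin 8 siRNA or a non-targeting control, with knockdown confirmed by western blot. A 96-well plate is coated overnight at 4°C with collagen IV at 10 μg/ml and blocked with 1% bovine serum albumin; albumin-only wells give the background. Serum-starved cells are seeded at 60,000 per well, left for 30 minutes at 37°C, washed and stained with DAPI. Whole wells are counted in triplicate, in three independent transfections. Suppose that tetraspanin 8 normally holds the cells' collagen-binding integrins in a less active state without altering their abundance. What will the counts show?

Removing tetraspanin 8 should release the restraint on the collagen-binding integrins, so that more cells grip firmly enough within 30 minutes to survive washing. Integrin abundance need not change, because a short adhesion assay is sensitive to how readily existing receptors engage.

One possible concern is a ceiling. Sixty,000 cells in a well of about 0.32 cm² is a dense seeding, but rounded cells roughly 15 to 18 μm across would cover only a third to a half of the surface, leaving room to attach and keeping nuclei countable. The difference would also disappear if nearly all control cells attached, but that is unlikely with restrained integrins and such a brief incubation.

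An effect of knockdown on proliferation or survival could also alter cell numbers. However, equal numbers are seeded after transfection, and 30 minutes allows negligible division or death.

The counts should therefore show more attached nuclei on collagen IV with tetraspanin 8 siRNA than with the non-targeting control, while albumin-only wells remain low for both. The size of the increase cannot be predicted from the information given, and the counts alone would demonstrate stronger adhesion without identifying integrin activation as its cause.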